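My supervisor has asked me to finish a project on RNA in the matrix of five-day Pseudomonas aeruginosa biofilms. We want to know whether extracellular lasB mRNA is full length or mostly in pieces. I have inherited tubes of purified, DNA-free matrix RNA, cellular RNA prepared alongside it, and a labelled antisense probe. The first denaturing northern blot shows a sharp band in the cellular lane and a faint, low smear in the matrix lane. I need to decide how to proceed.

Matrix RNA can escape a probe while it remains complexed with extracellular DNA. That is why imaging it on native fibres calls for a limited DNase I treatment before hybridisation. Could the same shielding explain my faint lane? It cannot, because these preparations contain no DNA, and the RNA was denatured before transfer. There are no fibres left to open up, so an enzyme titration would only use up sample.

I'll treat this as an ordinary northern blot. I will run known amounts from independent preparations beside an RNA ladder, check the transfer and hybridise as before. RNA from a lasB knockout will tell me whether the smear is specific. A longer exposure should show whether a little full-length message is also present.

If the smear recurs and is missing from the knockout, I'll report that the recovered lasB RNA is mostly fragmented. Before claiming that it was already broken in the biofilm, I'll carry an intact spike-in transcript through a fresh extraction to check for handling damage.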